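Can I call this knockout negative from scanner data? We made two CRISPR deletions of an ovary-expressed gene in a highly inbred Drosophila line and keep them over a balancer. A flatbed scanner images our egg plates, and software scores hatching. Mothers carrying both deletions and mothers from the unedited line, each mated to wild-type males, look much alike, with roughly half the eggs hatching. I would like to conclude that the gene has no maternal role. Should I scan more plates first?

More plates will not settle it, because your unedited line is itself subfertile. Its eggs might fail before the first mitosis ends while the knockout's fail later, and the scanner would score them identically. Nor can you subtract the parental loss, since your balancing crosses may have changed the background. You need a second control and a look at when development stops.

1. Run knockout mothers, unedited mothers and heterozygous balancer sisters together, using one wild-type stock for fathers. Keep both controls, because sisters alone can mask recessive background defects and exaggerate your effect.
2. Score 300 to 400 eggs each after 48 hours at 25°C, taking hatching as one minus the unhatched fraction. A substantial gap between the controls means that scans cannot establish a partial effect.
3. Take short collections, at least 150 eggs per cross, and fix them about 50 and 90 minutes after laying. Stain with DAPI. Through cycle 8, use cycle ≈ 1 + log2(nuclei), and judge later cycles from peripheral nuclei.
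4. Model cycle by ordinal logistic regression on maternal genotype and collection time. Rank the three pairwise P values from smallest to largest and test against 0.0167, 0.025 and 0.05, stopping when one fails.
5. Use the controls to locate the background arrest, then drop embryos stalled there from all three genotypes and fit again. This is the step that separates the two causes. Present both analyses and the fractions dropped.

If the controls now match and the knockout differs from each, you have evidence for a maternal role. If it still resembles the unedited line, background is a sufficient explanation. An effect at the very stage you excluded would be missed, and finding it takes outcrossing or transgenic rescue.

The evidence behind this approach is limited, so let your own control embryos show which stage to exclude.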